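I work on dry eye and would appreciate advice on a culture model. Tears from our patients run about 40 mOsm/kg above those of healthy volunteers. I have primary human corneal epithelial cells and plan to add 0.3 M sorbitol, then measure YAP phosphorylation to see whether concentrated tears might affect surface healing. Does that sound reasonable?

Start at 40 mM sorbitol, matching your measured excess, because stronger stress can flip the answer. Around 0.1 M, comparable to regenerating mouse colon, YAP loses phosphorylation and its targets rise, requiring OXSR1 but apparently not NLK. From 0.2 M, phosphorylation increases instead. Compare 0, 0.04, 0.1, 0.2 and 0.4 M for 20 minutes at equal density, normalize to total YAP, and follow up with CYR61 qPCR. Reports from different labs conflict, and the limited support comes from transformed lines, so check whether 40 mM does anything in yours.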